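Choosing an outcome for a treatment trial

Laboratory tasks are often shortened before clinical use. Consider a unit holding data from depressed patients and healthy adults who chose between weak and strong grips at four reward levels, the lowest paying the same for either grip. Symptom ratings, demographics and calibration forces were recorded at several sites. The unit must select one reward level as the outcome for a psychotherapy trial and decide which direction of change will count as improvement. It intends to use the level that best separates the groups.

Ranking pooled differences can select both the wrong level and the wrong direction. Some participants choose the strong grip whatever it pays, and they may be about three times as numerous, proportionally, among patients. When they form a fraction p, and the others choose hard at rate f, the group average is p + (1 − p)f.

The uplift is greatest where f is small. Patients can thus seem to overwork at low reward, while a high-reward deficit among flexible patients disappears from view. The unit might end up defining recovery as less effort. Adding normally distributed participant effects does not reliably prevent this.

Before selecting an outcome, commit to the following procedure.

1. Graph individual hard-choice proportions across rewards, and label always-hard and always-easy responders separately.
2. Give the frequency of each type in each group, using Fisher's exact test for the comparison.
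3. Run the same mixed logistic regression on everyone and on flexible responders alone, declaring which is primary. Include group, reward, their interaction, age, sex, site, and participant intercepts and slopes.
4. Set the two fits side by side, showing group contrasts and confidence intervals at all four levels and for highest minus lowest.
5. Test whether labeled participants differ in symptoms or calibrated force, allowing for diagnosis.
6. Estimate associations between symptoms and choices in both samples.

The decision rests mainly on the counts and the paired fits. Agreement supports choosing from the pooled results. Disagreement means there are two things to track, the rate of inflexibility and the behavior of flexible responders, so the trial should keep enough reward levels to distinguish them. The restricted fit cannot stand alone, because excluding people for choosing hard mechanically depresses their group's mean. The cause of their behavior is also unknown.

If the trial will analyze flexible patients, allow for losing about a quarter of recruits. The imbalance has not appeared in every laboratory, so check that allowance against local data.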